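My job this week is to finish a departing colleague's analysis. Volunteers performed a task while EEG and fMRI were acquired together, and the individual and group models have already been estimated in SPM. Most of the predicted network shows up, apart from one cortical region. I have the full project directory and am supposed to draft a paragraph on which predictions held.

Before I write that a prediction failed, I need to know whether SPM ever tested it. Recording gear, most likely the EEG wires, can leave cortex too dark for the default intensity mask. Losing it in just one person blanks it for the whole group, and existing contrast images cannot supply the missing values.

I'll put every first-level mask and the group mask on the anatomy, work out the region's included fraction, and compare any gaps with the mean functionals and wiring route.

Should I find excluded tissue with signal, I'll average everyone's normalised, smoothed means (M) into G and scale each person's smoothed series by G / M, guarding against tiny denominators. Then I'll re-estimate both levels and verify coverage. This only evens people out, so persistent holes may call for a lower intensity threshold plus an explicit brain mask.

The fix is lightly tested and leaves temporal signal-to-noise unchanged. I'll regress the effects on 1 − M / G to see whether darkness still matters. Without usable signal, my paragraph will say "not assessable".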